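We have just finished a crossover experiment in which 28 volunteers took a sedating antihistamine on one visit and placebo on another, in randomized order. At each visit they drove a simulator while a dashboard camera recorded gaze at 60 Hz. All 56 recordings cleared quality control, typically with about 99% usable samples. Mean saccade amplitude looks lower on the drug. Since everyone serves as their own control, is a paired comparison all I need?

Pairing removes stable differences between people, but the camera may track the same person less well when drowsy. At 60 Hz, losing a sample or two can shorten or delete a saccade, and large ones are the most vulnerable. That can mimic a drug effect in recordings that easily clear quality control.

1. Calculate the percentage of invalid samples for each drive. Compare visits with a signed-rank test, and plot amplitude against loss.
2. Using one row per visit, fit `amplitude ~ treatment + period + (1 | volunteer)`.
3. Refit with `+ percent_invalid` as a continuous term. This is the essential step, even if the drug causes the loss, because that route can alter the recording without altering the saccade.
4. Check that loss overlaps between treatments, since adjustment fails otherwise. Try `log(1 + percent_invalid)` if a few drives dominate.
5. Present both treatment estimates and the loss slope with confidence intervals.

Describe the effect as robust to loss only if it persists. Otherwise, say that drug and tracking effects cannot be separated. Loss may also reflect sedation, so adjustment can absorb real pharmacology.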